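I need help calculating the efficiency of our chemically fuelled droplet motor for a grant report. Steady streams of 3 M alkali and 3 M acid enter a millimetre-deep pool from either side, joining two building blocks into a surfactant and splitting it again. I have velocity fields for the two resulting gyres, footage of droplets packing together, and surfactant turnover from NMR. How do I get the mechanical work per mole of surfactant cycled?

First establish whether the surfactant powers those gyres. Feeds this concentrated can drive them alone, possibly through buoyancy, so dividing total viscous dissipation by turnover could greatly inflate your figure.

Repeat the experiment without each building block in turn, at identical depth and with both feeds unchanged. Compare velocity fields and droplet packing separately. If gyres survive both omissions while packing disappears, claim surfactant-controlled clustering. Only a reproducible speed difference from those controls supports a surfactant contribution to circulation. Without one, these data cannot support an efficiency.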